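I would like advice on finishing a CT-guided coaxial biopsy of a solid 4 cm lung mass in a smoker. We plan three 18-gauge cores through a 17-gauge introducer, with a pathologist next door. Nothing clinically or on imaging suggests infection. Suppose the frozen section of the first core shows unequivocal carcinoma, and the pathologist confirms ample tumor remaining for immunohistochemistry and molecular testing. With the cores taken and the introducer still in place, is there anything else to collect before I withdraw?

No. In the case you describe, you can finish with the cores.

Further collection matters when the diagnosis is still unknown as the needle comes out. In mostly solid lung lesions, cores fail to show about one cancer in ten, sometimes despite looking perfectly adequate. Aspirating through the introducer and making a cell block recovers about half of those, which is why it is normally worth doing.

Your frozen section settles that question. A pathologist has seen definite carcinoma, which is quite different from judging that a core contains enough tissue to read. There is no missed cancer for another specimen to recover, and a negative block would not overturn the diagnosis. You also have enough tumor for testing and no reason to collect material for culture.

Proceed in the usual way:

1. Record the frozen-section diagnosis and the pathologist's confirmation that there is sufficient tumor.
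2. Place the unfrozen cores promptly in 10% neutral buffered formalin, and note the time. Have the laboratory process the frozen remnant for permanent sections in its own cassette.
3. State on the request that the tissue is needed for subtyping and molecular testing, so that the laboratory cuts it sparingly.
4. Withdraw the introducer according to your normal practice, with no further passes.
5. Image the chest for pneumothorax and bleeding, and observe the patient under your standard recovery protocol.
6. Have pathology confirm the tumor type on permanent sections and run the biomarkers appropriate to it.
7. Send the final report to the treating team for staging and treatment planning.

Remove the introducer without aspirating, and send the cores as your diagnostic specimen.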